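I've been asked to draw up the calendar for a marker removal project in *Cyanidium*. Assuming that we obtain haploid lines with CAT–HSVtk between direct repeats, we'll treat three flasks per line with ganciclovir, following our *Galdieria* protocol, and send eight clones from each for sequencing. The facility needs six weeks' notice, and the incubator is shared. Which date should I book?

Any date I give assumes that a killing step from one genus will work in another. Even among relatives, the same marker and drug can give death in one host and slightly slower growth in the next. When the wanted cells are rare, slowing the rest is of little use, since the majority goes on multiplying.

Here the rare cells are those whose repeats have recombined. If ganciclovir is weak in *Cyanidium*, the flasks will turn dense early, I'll think we're ahead of schedule, and we'll pay to sequence clones that still carry the cassette. I don't know that it will be weak, but there is a precedent: it only slightly inhibits CAT–HSVtk *Cyanidiococcus*, and nobody knows why.

HSVtk drugs therefore need checking genus by genus. In *Cyanidiococcus*, 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL kills most marker-bearing cells within seven days, spares wild type, and gives marker-free outgrowth at about day 21. Those figures aren't established for *Cyanidium*, so I'll schedule a pilot first. Wild type and one marked line will each get no drug, a ganciclovir series, or 2.5, 5, 10, 20 and 40 µg/mL 5-FdU, all without chloramphenicol. At day 7 I'll look for a dose that kills only the marked line, and keep that flask incubating. I'll book sequencing once its outgrowth gives clones with excision confirmed by PCR.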